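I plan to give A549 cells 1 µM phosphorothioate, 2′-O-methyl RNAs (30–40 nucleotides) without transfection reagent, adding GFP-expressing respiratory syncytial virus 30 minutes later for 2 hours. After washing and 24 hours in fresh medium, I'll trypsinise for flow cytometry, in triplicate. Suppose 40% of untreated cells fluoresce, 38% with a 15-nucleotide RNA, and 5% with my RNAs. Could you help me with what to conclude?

It helps to follow the signal from the inoculum to the cytometer. Your RNAs first share the medium with cells and virus, where they could bind either. Both would be real ways of blocking infection. The wash then removes free virus and most of the RNA, and what the cells retain without transfection is largely on the surface or in endosomes. Virus that has entered makes GFP over the next day, so there is little opportunity for the RNAs to interfere with the fluorescence itself.

Cells can drop out along the way, so toxicity deserves a thought, especially as longer phosphorothioates bind proteins more strongly than a 15-mer. Dead cells would leave with the washes or fall outside your gate. However, you are measuring a fraction, so killing cells indiscriminately wouldn't lower it. Going from 40% to 5% would require selectively losing over 90% of infected cells, or making the survivors too sick to support the virus. Neither is likely after 2.5 hours at 1 µM with this chemistry and no transfection reagent. A viability dye and cell counts in the same run would document that easily.

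At harvest, trypsin won't reach cytoplasmic GFP, but fused cells can break or be excluded as doublets. That should be modest at 24 hours, and it would mostly remove positives from the heavily infected controls, slightly understating your effect.

I would conclude that your RNAs inhibit RSV infection in A549 cells, reducing the infected fraction by about 88%, while the 15-mer does essentially nothing. The timing points to an early step, probably attachment or entry, though it doesn't prove that. If the 15-mer has the same chemistry, the result fits a length-dependent effect, as is common for phosphorothioate oligonucleotides. You would need a scrambled RNA of matching length and chemistry before claiming that the particular sequences matter.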